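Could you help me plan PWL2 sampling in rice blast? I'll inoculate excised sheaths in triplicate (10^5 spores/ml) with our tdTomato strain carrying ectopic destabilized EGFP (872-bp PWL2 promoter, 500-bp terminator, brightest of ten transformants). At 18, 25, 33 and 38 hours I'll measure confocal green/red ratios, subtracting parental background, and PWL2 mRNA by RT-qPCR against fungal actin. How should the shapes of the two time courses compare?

My first question is whether an ectopic promoter fragment will keep native timing, since the brightest transformant may carry extra copies or sit in permissive chromatin. Those features usually change amplitude, though. To reshape this curve they would have to shift switching by several hours or override repression, and 872 bp is a reasonable length for a compact fungal promoter. I think that unlikely, and the native mRNA would expose it.

I also wonder about protein lag, but EGFP maturation and destabilized turnover should take roughly one to a few hours, against sampling gaps of five to eight. That would soften a dip without erasing it. Likewise, RT-qPCR averages asynchronous infections, so I would image representative sites and record their stages.

I expect the two curves to have broadly the same shape, with fluorescence slightly behind. Because PWL2 expression accompanies biotrophic entry into living cells, my best guess is low signal in appressoria at 18 hours, a strong rise after penetration at 25, a dip as the first cell fills and dies around 33, and another rise as hyphae enter neighbouring cells at 38. I would scale each curve to its maximum and compare rises and falls, without expecting equal fold changes.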